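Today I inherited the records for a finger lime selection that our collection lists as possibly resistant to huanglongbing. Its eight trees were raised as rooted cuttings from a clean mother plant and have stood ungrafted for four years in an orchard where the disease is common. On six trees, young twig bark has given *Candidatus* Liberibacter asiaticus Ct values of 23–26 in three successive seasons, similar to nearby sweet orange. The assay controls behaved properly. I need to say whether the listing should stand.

These are stem readings, so I should work out where the DNA could have come from. Had the selection been budded onto infected stocks, I would hesitate. A susceptible stock can apparently supply bacteria to a resistant scion all the way to its tip, and a verdict then needs leaves, forced regrowth, and budwood transmission.

But these trees began as clean cuttings and have never been grafted. Every bit of phloem, from root to twig, belongs to the selection itself, and there is no attached donor to keep it supplied. Orchard psyllids can introduce bacteria, but their deposits alone would hardly explain bark levels matching sweet orange in six trees, season after season. Some of the detected cells may be dead, yet that much DNA recurring in young growth means the selection supports multiplication.

The usual interpretation holds. I will change the listing to susceptible and attach the Ct values and sampling dates. The two remaining trees may simply have escaped infection, and they do not alter my conclusion.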